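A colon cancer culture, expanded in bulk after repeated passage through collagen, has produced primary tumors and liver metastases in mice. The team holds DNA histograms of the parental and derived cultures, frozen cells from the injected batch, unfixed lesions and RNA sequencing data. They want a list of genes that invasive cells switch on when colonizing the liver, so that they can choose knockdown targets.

Before ranking genes, compare the selected cells' share of the inoculum with their share of every lesion. The reason follows from how bulk expression arises. With similar RNA yields per cell, a gene's human signal is

E = fS + (1 − f)P,

where f is the selected fraction, and S and P are expression in selected and parental-like cells. Even if neither population regulates the gene,

ΔE = (f in lesion − f in inoculum)(S − P).

A stably invasive culture can retain many parental-like cells. If these take over in the mouse, f approaches zero, and their characteristic genes look induced.

To obtain f, look for a distinguishing G1 peak in the histograms, then sort and copy-number profile each population. Run nuclei from the inoculum and lesions, remove doublets and mouse stroma, and divide selected nuclei by total human tumor nuclei. Verify lineage with a population-specific copy-number change, since ploidy can drift.

Where selected cells persist, compare expression in that population sorted from lesion and inoculum. Lesions lacking them cannot supply the requested targets. If no marker separates the populations, the list describes only the mixed line.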